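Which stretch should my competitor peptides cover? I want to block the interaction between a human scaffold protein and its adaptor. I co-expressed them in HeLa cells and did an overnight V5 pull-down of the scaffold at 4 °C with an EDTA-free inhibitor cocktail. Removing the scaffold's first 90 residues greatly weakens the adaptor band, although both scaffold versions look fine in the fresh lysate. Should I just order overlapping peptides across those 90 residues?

Hold the order until you know that the short scaffold survives the night. Truncations can be selectively degraded in cold lysate, and ordinary cocktails barely inhibit the proteasome. That would produce your result even if the adaptor binds elsewhere.

Repeat with fresh MG-132 at 20 µg/mL plus your cocktail in every lysate, control, and dilution or binding buffer. Run a DMSO-only set beside it. Blot the entire mixture, including beads, before and after incubation. The after/before ratio should be close to one for both V5 scaffolds and the adaptor. If it isn't, bind for less time or revise the inhibitors. This check matters because the dose rests on sparse evidence from an Oct4 truncation.

Each scaffold may also alter adaptor abundance. Calculate bound/input adaptor, subtract the adaptor-only control's ratio, and compare at similar scaffold recovery. For very unequal inputs, add equal amounts of separately expressed adaptor.

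If the short scaffold stays intact and still binds poorly, those 90 residues are a reasonable place to start.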